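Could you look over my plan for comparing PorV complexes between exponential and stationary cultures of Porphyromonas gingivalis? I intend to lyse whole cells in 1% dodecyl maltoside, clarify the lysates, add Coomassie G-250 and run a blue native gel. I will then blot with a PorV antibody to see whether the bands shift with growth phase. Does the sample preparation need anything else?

Your samples are whole-cell lysates read by Western blot, and PorV complexes resolve in those with direct loading. Smearing is a problem with dodecyl maltoside extracts of this organism's outer membrane vesicles, which are best diluted in buffer with 0.5% detergent and reconcentrated once on a 100 kDa ultrafilter. Your lysates don't need that step. Keep them cold, match the protein loads between growth phases, add the dye just before loading, and run the blot as you planned.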